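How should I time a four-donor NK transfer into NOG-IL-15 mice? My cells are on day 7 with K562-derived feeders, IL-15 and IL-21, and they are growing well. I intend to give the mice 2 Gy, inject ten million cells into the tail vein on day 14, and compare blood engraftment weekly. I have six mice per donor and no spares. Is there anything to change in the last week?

**Best answer:** Most people keep cytokines in until harvest, but freshly stimulated cells can make irradiated mice lose weight within 48 hours, drastically with certain donors. Wash yours on day 12 and leave them in medium with no cytokines at all, not even IL-15, until day 14. Two to four days of rest can prevent the loss without sacrificing engraftment. Also, 2 Gy is probably too much, so try 0.9 Gy on day 10. Experience differs between labs, so get extra mice and test each donor first against irradiation-only controls, with daily weighing.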